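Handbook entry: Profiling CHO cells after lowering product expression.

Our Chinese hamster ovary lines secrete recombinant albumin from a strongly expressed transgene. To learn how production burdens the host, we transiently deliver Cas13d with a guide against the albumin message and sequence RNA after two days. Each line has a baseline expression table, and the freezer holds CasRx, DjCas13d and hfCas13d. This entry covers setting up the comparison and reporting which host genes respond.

The product message is probably among the most abundant RNAs in these cells. Every bound copy can activate Cas13d to cut other RNAs, and the resulting changes could be mistaken for relief of production burden.

1. Rank the target in the baseline table. Treat the top 5% as risky, although no safe cutoff is known.

2. Use hfCas13d for such targets. This choice matters most, because DjCas13d can dysregulate hundreds of genes with normal-looking rRNA, whereas hfCas13d usually gives similar knockdown with far fewer changes. CasRx also has strong collateral activity, even when integrity scores stay high.

3. If depletion is inadequate, change guides first. Lowering the DjCas13d dose is unreliable, because distortion can persist at modest knockdown. To compare potency fairly, titrate plasmids to equal protein levels, since hfCas13d may need severalfold less DNA.

4. Before sequencing, co-express an untargeted fluorescent reporter. At 24 to 48 hours, calculate signal with the targeting guide divided by signal with the non-targeting guide, separately for each enzyme. Values reproducibly below one suggest collateral cleavage, as do extra bands below 28S rRNA. Normal values do not prove specificity.

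5. Spend limited libraries on hfCas13d with both targeting and non-targeting guides. That control cannot rescue a poor enzyme choice, because it leaves the nuclease inactive. Extra replicates only make the artifact more significant.

6. Inspect reporter and Cas13d read counts, since a fall in targeted samples warns of bystander loss. If both enzymes were run at similar knockdown, distrust changes unique to DjCas13d.

7. Confirm important host responses with siRNA, because extremely abundant targets can provoke some collateral cleavage even from hfCas13d.

This preference rests on limited transient work in human and mouse cells, and findings differ between labs. Verify it in each hamster line using step 4.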